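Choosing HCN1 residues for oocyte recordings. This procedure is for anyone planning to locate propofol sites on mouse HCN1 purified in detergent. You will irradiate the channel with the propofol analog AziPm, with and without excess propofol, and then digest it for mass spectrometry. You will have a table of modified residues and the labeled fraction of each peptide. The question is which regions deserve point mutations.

1. Record every reproducible adduct. Mark poorly covered regions as untested, since labeling there could be missed.
2. Run 3, 10, 30 and 100 μM AziPm. Compare the shapes of the labeled-fraction curves, because absolute efficiencies can mislead.
3. Compare 1 mM propofol with matched vehicle at 10 μM probe. Start with sites that label early, plateau and are protected, unless deleting their domain preserves the drug response.
4. Keep unprotected adducts as unresolved candidates. Excess propofol does not clearly reduce labeling of helix S6 in this preparation, yet that adduct lies beside a probable propofol site. Demanding protection would lose the lead.
5. Look for independent structural or functional evidence of a pocket near each one, allowing one to two helical turns. You need this because the probe might merely be sticking there.

Is this sure to work? No. It is workable, but it has not been shown to choose better targets than a strict filter. Mutate the protected sites first, followed by the unprotected ones with independent support.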